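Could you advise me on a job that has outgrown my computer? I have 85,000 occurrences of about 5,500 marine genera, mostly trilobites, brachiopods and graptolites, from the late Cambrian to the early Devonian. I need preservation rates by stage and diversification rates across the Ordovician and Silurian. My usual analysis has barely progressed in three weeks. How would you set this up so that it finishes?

Switch to Gibbs sampling in PyRate, and take -mG out if your command includes it. Modelling Gamma preservation variation among lineages is usually sensible, but under Gibbs, big datasets can give replicates that look converged yet disagree badly. Nobody knows how common that is. With it removed, expect essentially the answers Metropolis-Hastings would give.

Keep your Cambrian and Devonian records as buffers, and randomise ages ten times, one draw per collection. Run -PPmodeltest, use stage boundaries for shifts, and add -pP 1.5 0. Try 10 million iterations with 10% burn-in, continuing until every effective sample size is above 200.

Please put all ten preservation curves on one graph before combining anything. If some stand far apart, launch separate chains on identical ages. Continued disagreement points to the sampler. Also try both samplers on one trilobite order.

For detailed diversification curves, give LiteRate the mean times from -ginput, allow 200 million iterations initially, and merge converged runs after burn-in. Tell readers that differences in preservation among your lineages remain unmodelled and could still matter.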